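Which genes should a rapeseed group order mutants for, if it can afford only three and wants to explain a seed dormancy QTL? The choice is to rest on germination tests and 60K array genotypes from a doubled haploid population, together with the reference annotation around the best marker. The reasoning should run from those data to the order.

A hurried order could target supposed allelic differences in genes that one parent lacks. At one known locus, a SNP segregates cleanly despite an A duplicate replacing its C segment.

Half the doubled haploids should inherit such a replacement, so neighbouring markers should fail jointly in that half. Therefore score the unfiltered block as present or absent against dormancy. Losing C and doubling A implies parental depth ratios near zero and two, with junctions you can sequence. Verify both, then choose your three from the deleted genes and their duplicated counterparts.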